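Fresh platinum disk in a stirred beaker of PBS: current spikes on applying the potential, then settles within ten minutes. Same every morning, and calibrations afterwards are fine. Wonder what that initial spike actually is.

The spike is mostly double-layer charging, and the slow tail is the platinum surface adjusting to the new potential. Both are normal, and with good calibrations afterwards I have nothing to fix.

Assuming my usual positive potential, around +0.6 to +0.7 V against Ag/AgCl, three things overlap:

1. The double layer charges first. The metal and the adjacent ions act as a capacitor of a few tens of µF per cm², so stepping the voltage draws a sharp burst of current. In PBS this is over within milliseconds, and my recording probably catches only part of it.

2. The platinum then grows a very thin surface oxide. Growth slows as coverage builds, giving a current that fades over seconds to minutes. This probably accounts for most of the ten minutes, since charging is far too fast.

3. Traces of material adsorbed during polishing or storage get oxidised or displaced, while chloride and phosphate settle to a new coverage. This adds a little to the tail.

The decay of a diffusion-limited current contributes little here, because clean PBS has almost nothing to oxidise and stirring establishes a steady diffusion layer within seconds. The whole thing repeats each morning because polishing strips the oxide, and the surface also relaxes when left at open circuit.

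If I want to see the difference, I can disconnect a settled electrode for a few seconds and reapply the potential. There should still be a sharp spike, but a much shorter tail, because most of the oxide is already there.

In practice, I'll switch on first and make up standards during the next 10 to 15 minutes, starting once the drift over a minute is small compared with my lowest standard's signal. Leaving the potential on between runs avoids another wait, and starting on a coarser current range prevents an overload. Only if settling becomes much slower or the baseline climbs from day to day will I repolish, replace the PBS and check the reference.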